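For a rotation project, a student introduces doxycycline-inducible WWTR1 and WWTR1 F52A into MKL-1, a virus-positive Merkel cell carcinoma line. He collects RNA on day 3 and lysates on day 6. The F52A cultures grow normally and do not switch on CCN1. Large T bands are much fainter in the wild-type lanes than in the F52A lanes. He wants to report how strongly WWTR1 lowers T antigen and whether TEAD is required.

**1. Does the difference between the lanes measure repression?**

It cannot do so alone, because the F52A band may have grown stronger while the wild-type band faded. TEAD-binding-defective WWTR1 can raise T antigen RNA and protein, which makes repression look larger. Normal growth and silent CCN1 do not exclude that activity.

**2. What should he measure instead?**

He should repeat the experiment alongside inducible GFP in the same vector, including untreated cultures of every line. For each, he takes log2(treated/untreated). Subtracting the GFP value gives W for wild-type and M for F52A. Each gets a two-sided test, with replication chosen from pilot variance.

**3. Suppose W were −1 and M were +0.8. What would follow?**

Wild-type would repress twofold, although the direct comparison would suggest about 3.5-fold. The opposite signs would support TEAD dependence and reveal a separate mutant activity, without proving direct repression. Support for the F52A rise rests on one cell line, so he should establish its size himself and confirm that RNA and protein agree.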